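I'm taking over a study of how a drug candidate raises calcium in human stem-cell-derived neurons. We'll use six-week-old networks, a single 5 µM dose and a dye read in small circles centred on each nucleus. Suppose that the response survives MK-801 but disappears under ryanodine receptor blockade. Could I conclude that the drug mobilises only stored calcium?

That would feel like two lines of evidence, but both would come from the same patch of each cell. Results that rely on one means of detection share its omissions, however neatly they fit together. Eye scans can show a false gap in slice after slice because the instrument, every time, misses light whose polarization collagen has changed.

My circles would leave out the processes every time. In cerebellar granule cultures, this very blocker pattern can appear in somata while a compound drives substantial NMDA receptor influx, probably in neurites. I don't know that our human neurons behave that way, but if they do, I'd wrongly clear the drug of an effect involving those receptors.

All I could write is that the somatic rise requires stores, with influx elsewhere unresolved. To go further, I'll add masks for neurites and all cellular area, make sure that each registers NMDA, and test doses on both sides of 5 µM. I'll also measure ⁴⁵Ca uptake for ten minutes, with and without 0.5 µM MK-801, after confirming that this blocks a glutamate response. Once blocker-only wells are subtracted, a loss of evoked uptake would indicate receptor involvement, though possibly indirect.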